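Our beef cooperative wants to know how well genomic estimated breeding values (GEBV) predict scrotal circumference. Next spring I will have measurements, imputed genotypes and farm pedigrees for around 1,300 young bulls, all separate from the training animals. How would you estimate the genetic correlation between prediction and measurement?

Fit both traits by pedigree-based bivariate REML, with a mean for the GEBV and contemporary group for circumference, and let the data determine the GEBV residual variance. The tempting shortcut of fixing it near zero presumes complete heritability. In beef cattle with imputed genotypes and recorded pedigrees, the estimate can be only about 0.4. Since your bulls will have both records, estimate the residual covariance as well, making two extra parameters. Give the cooperative the GEBV heritability together with the genetic correlation, and attach a standard error to each.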